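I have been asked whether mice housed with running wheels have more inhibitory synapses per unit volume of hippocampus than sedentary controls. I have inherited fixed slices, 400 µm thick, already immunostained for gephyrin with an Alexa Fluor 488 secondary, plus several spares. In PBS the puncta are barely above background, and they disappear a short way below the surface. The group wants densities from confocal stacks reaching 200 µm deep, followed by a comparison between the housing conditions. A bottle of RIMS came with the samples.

The densities will depend on which puncta clear my detection threshold, so brightness comes before statistics. RIMS contains roughly 80-88% w/v iohexol (Histodenz), which dims xanthene dyes such as Alexa Fluor 488, and more iohexol means less signal. Faint synapses could drop out, making a difference in staining intensity look like a difference in number. An antifade is unlikely to help, since the loss does not appear to come from faster bleaching.

I need less iohexol, with other solutes making up the refractive index. OPTIClear reaches 1.47-1.48 that way.

1. For 10 mL, I will dissolve 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in a little water, adjust to pH 7-8 with hydrochloric acid, and bring to volume.
2. I will image spare slices in PBS as a baseline.
3. I will incubate washed spares in at least three times their volume of OPTIClear at 37 °C with gentle agitation. Six hours should suffice. Other spares will equilibrate in RIMS.
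4. I will mount each in its incubation solution and promptly reimage the same structures with identical settings.
5. I will calculate retention as (signal minus background in medium) divided by (signal minus background in PBS), measuring near the surface, where better transparency is least likely to hide dimming.
6. I will compare puncta against background at 200 µm, repeat after my expected imaging delay, and choose the brightest medium that reaches that depth.
7. Both housing groups will get that medium for the same time. Afterward the slices go back into PBS, because signal declines during long storage in the medium.

OPTIClear will still cost some brightness. Its benefit for sparse puncta is extrapolated mainly from dye tests and human brain tissue, so the spares must settle the choice before I count anything.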